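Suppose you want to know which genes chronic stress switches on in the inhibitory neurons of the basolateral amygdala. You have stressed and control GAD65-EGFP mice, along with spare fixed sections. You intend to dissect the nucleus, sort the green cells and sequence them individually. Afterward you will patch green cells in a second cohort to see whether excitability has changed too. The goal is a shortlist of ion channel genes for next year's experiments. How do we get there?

Establish which green cells really are interneurons before you compare stress with control. This line earned its reputation in cortex and hippocampus, but in the basolateral amygdala something like a third of the fluorescent cells appear to be principal neurons. Pool everything, and your top channel gene could reflect a response in excitatory cells, or just a different mixture of cells in the two groups.

Start with those spare sections. Stain tissue from several mice for CaMKII as well as interneuron markers. Without the excitatory marker, principal neurons simply look like interneurons you failed to subtype. Divide the CaMKII-positive green cells by all the green cells you examined, and call that p. The figure I gave you depends on limited immunostaining, and nobody knows why the expression occurs, so ideally confirm it with probes for Slc17a7 and Gad1. Other lines and regions need their own checks.

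Next, set your budget. For N interneurons you need at least N/(1 − p) green cells, or about 1.5N while you await the histology.

Now comes the step that matters most. Give every sequenced cell a class from its own transcripts, using Slc17a7 for glutamatergic cells and Gad1, Gad2 and Slc32a1 for GABAergic cells. Expect a large excitatory cluster, although dissociation and gating will change its size. Cleaner sorting will not remove it, because those cells really are green. Run the stress comparison within the confirmed interneurons.

At the rig, fill every cell. Dense spines on pyramidal-like dendrites, together with CaMKII, mark a principal neuron. Sparse spines and VGAT-positive boutons mark an interneuron. A big soma and broad spikes settle nothing, since CCK basket cells have both. Report principal and unresolved cells separately.

Finally, compare your excitatory fractions with the histology. A value near zero should make you suspect your labels or your sampling. Repeat the analysis with unresolved cells included, and see which genes stay on your shortlist.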